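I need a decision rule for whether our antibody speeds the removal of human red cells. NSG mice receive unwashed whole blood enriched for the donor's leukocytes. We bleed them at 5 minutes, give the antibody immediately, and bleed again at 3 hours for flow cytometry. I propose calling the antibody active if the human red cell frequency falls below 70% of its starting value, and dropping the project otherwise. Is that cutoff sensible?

That cutoff could discard a working antibody. Your starting bleed catches human cells while many are sequestered, and their apparent release should push untreated mice above 100% at 3 hours. A treated mouse reading 95% may therefore have lost plenty.

Switch to leukoreduced red cells, which decline without rebounding, and judge activity against concurrent isotype controls matched for cell dose and body weight. If you need whole blood, divide the treated group's normalized mean by the controls' and test whether that ratio is below one. The rebound is too variable and thinly documented to assume its size.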